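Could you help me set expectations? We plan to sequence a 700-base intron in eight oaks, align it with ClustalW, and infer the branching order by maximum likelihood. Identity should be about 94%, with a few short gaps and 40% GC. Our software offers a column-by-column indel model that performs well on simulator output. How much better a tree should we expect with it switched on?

Consider how the input behind that reputation differs from yours. A simulator knows which observations belong together, whereas your pipeline has to guess. A method that extracts more from correct groupings can also be misled more by wrong ones.

Your groupings are alignment columns. ClustalW tends to compress them, replacing gaps with mismatches between unrelated bases. The indel model believes that everything in a column is homologous and permits at most one insertion there, so it explains each merged column with a false history. The advertised gain therefore overstates yours, and you could end up preferring the less reliable oak tree.

Being 94% identical doesn't protect you. At that level, a gain of roughly 15 to 20% in correct topologies on true alignments can become a loss of a few percent after ClustalW. Expect no improvement, and treat gaps as missing for the branching order, bearing in mind that the edge is too small to guarantee anything for one intron. If you later want relative branch lengths, switch the model on for that analysis, since its advantage on normalized branch score can survive.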